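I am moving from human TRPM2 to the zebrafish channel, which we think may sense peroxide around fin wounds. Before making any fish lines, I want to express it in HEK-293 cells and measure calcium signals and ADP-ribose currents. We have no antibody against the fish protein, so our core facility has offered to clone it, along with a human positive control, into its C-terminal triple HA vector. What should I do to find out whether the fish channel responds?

Most people would accept the clones, verify surface expression and add peroxide. That would undermine your positive control. Human TRPM2 bearing three C-terminal HA copies gets to the membrane, yet loses nearly all its H2O2 response and much of its ADP-ribose current. Cutting back to one copy largely repairs this.

Ask the facility for a single in-frame HA followed directly by a stop, with sequencing to show that no further repeats are translated. Request untagged versions of both channels as well.

Test all four constructs against mock transfections. Record Fura-2 signals with 10 mM H2O2, then currents with 0.2 and 0.6 mM ADP-ribose at equal pipette calcium. Express peak currents per picofarad of capacitance. Verify that the lone epitope shows on surface blots, and optimize detection if needed.

Even for human TRPM2, complete recovery is unproven, and you cannot assume zebrafish behaves similarly. In sea anemone TRPM2, the triple tag actually confers peroxide sensitivity. Believe a positive or negative fish result only when the untagged channel agrees.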